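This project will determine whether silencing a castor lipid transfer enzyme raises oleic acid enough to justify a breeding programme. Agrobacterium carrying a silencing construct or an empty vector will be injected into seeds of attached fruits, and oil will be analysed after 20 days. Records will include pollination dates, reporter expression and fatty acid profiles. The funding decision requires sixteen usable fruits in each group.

**Timing.** We will inject about 40 days after pollination, at peak oil synthesis. Treating at 20 to 30 days would precede most oil deposition but leave virtually nothing to analyse, because those seeds abort. Support for this timing is narrow, and cultivar and temperature may shift it. A pilot at 35, 40 and 45 days, followed for all 20 days, will identify the earliest age yielding enough expressing survivors.

**Numbers.** Despite using an optical density of 0.2 and a second hole for pressure relief, we will budget for losing six fruits in ten. The number injected equals the target divided by the product of the surviving and expressing fractions. Provisionally assuming that half the survivors express, each group requires 16/(0.4 × 0.5) = 80 fruits.

**Comparison.** We will compare oleic acid in expressing survivors with controls injected at the same age. Abortion will be reported by group, since uneven losses could bias the estimate.

**Decision.** Oil stored before treatment dilutes the change, so a modest increase will not alone rule out breeding.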